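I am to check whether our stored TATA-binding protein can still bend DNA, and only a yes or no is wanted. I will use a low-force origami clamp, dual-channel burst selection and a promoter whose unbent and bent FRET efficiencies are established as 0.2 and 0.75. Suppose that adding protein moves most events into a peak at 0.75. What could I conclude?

Molecules lacking a working acceptor need not worry me, since the burst selection removes them. I am, though, comparing a mounted target with and without an additive, so anything that the mount and additive produce together will look like a response. Protein plus origami does give density around 0.4–0.5, of unknown origin, which inflates the bent fraction if counted.

It may well be there in my sample. But it cannot put most of the events in a peak at 0.75, and nobody wants an exact occupancy or a count of intermediates.

I could conclude that the stock still bends DNA. I will record the clamp alone, add protein at our working concentration, look for the peak at its established position, and report yes if it dominates.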